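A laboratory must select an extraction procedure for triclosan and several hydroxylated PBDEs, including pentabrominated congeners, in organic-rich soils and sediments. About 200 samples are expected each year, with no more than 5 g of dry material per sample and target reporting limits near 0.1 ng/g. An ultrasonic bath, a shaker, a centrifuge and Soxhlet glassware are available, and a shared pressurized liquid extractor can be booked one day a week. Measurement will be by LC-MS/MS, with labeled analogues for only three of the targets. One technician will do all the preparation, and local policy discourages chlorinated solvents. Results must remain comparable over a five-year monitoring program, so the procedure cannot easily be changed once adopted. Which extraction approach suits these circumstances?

I would choose ultrasonic extraction combined with shaking and centrifugation. One technician can process a batch in parallel, it needs no chlorinated solvent, and it avoids relying on a shared instrument for five years. Mild temperatures also limit analyte transformation, which matters most for targets without their own label.

I would validate this starting procedure:

1. Freeze-dry and homogenize the material, then weigh 2 g into a glass tube, leaving enough for a repeat. Add the labeled standards and equilibrate overnight, cold and dark.
2. Moisten with about 1 mL of water and acidify to pH 2 to 3 to keep the phenols neutral. Calcareous samples need extra acid and venting.
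3. Add 10 mL of 1:1 acetone and hexane, sonicate for 15 minutes below 30 °C, shake for 30 minutes and centrifuge. Extract three times in total and combine the organic layers.
4. Dry the extract, exchange into hexane and clean up on silica, establishing the ethyl acetate and hexane elution with all targets.
5. Exchange into 200 µL of methanol and water, and add an injection standard. At full recovery, 0.1 ng/g gives 1 ng/mL, so confirm that this is quantifiable in matrix.

Before adopting it, test aged spikes at 0.1 and 1 ng/g in your most organic-rich materials, aiming for 70 to 120% corrected recovery and precision within 20%. Measure suppression separately for each unlabeled target, and use standard addition where no surrogate tracks it. Also compare several contaminated field samples against Soxhlet, since spikes extract more easily than aged residues.

If sonication recovers consistently less even with a fourth cycle, adopt Soxhlet for 16 to 24 hours, which is manageable at 200 samples a year. Pressurized extraction is preferable only if labor is limiting, access is secure and the pentabrominated congeners recover acceptably at the chosen temperature.

If 6'-OH-BDE 100 is a target, its native and labeled forms can both convert to a slightly earlier-eluting isomer, and pressurized extraction enhances this. Check extracted spikes whichever method you choose. If both peaks appear, locate them from each injection's labeled channel and sum them in each channel before taking the ratio, in standards too. Recheck recovery, since their responses may differ.

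Finally, freeze enough homogenized sediment to run in every batch for five years. Include procedural blanks and ban triclosan-containing products, because background will probably set that reporting limit.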